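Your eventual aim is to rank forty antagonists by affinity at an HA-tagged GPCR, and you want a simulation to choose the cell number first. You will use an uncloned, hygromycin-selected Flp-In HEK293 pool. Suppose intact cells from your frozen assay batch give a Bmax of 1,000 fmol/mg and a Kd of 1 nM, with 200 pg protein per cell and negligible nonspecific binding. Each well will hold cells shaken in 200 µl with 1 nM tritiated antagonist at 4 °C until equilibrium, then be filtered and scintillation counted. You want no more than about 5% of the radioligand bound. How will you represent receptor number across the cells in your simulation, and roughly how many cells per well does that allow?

A Bmax of 1,000 fmol/mg and 200 pg of protein per cell give 0.0002 fmol of sites per cell, or about 120,000 receptors. That is an average, and since the pool is uncloned, I need to consider whether the spread around it matters.

Flp-In cells should mostly carry the construct at the same locus, although some may be silenced or express unusually strongly. But every receptor in a shaken well sees the same free ligand concentration, and the filter collects them all together. With one Kd, binding at equilibrium depends only on the total number of sites, however they are divided among cells. Even if the standard deviation between cells equaled the mean, totals for wells of 100,000 cells would vary by only about 0.3%.

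The average could mislead if the cells used to measure it differed from those in the wells. Here it comes from the frozen assay batch itself, so drift with passage is not a concern, and nonexpressing cells are already included. It was also measured in intact cells, avoiding a mismatch with membrane preparations. Trafficking should be minimal at 4 °C, and nonspecific binding is negligible.

Each well contains 200 fmol of radioligand, so the limit is 10 fmol bound. That leaves 0.95 nM free, giving an occupancy of 0.95 divided by 1.95, or about 49%. The well can therefore hold about 20.5 fmol of receptor, which corresponds to roughly 103,000 cells. Adding competing antagonists will only lower radioligand binding, so the wells without competitor set the limit.

I would give every cell the same mean value of 120,000 receptors, simulate a single pool of sites with ligand conserved, and use about 100,000 cells per well. I am very confident that a distribution would add nothing useful. Because cell counting is imperfect, my one check would be to compare bound with added counts on the first plate, expecting close to 5%.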